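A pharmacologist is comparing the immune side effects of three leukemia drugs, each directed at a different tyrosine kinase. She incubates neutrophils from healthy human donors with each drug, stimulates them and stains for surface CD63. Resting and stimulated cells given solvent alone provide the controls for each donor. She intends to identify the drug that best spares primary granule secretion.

**1. Why does it matter that the drugs have different targets?**

CD63 reflects secretion unevenly across pathways, because other vesicles also bring it to the surface. A drug that leaves about half the staining could have eliminated myeloperoxidase release, yet appear relatively sparing. She must measure myeloperoxidase in the supernatant, for example by ELISA, and confirm viability to rule out leakage.

**2. Which controls are missing?**

Each drug needs an unstimulated sample exposed for the same time. Impaired kinase signaling can reduce CD63 on resting cells. Suppose solvent-treated cells rise from 100 to 500 units and drug-treated cells from 50 to 450. Both gain 400, but using the solvent baseline for both implies 12.5% inhibition.

**3. How should she identify the most sparing drug?**

For each donor and readout, she calculates inhibition as 100 × (1 − D/S), where D and S are the stimulated-minus-unstimulated differences for drug and solvent. She picks the lowest mean myeloperoxidase inhibition across at least three donors, allowing ties within noise. Support comes from limited mouse work, so she should compare both readouts in her human cells.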